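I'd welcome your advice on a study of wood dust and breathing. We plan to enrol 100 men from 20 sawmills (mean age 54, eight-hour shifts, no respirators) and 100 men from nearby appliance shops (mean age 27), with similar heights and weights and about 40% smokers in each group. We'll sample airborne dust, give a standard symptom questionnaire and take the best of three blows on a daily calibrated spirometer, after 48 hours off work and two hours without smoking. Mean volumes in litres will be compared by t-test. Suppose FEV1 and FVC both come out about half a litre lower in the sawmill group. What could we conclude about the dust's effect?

The final number begins as the air a man's lungs can hold and expel, which depends on height, age, smoking and any dust injury. Two days off work and two hours without smoking remove most acute effects. Calibration and the best of three blows limit losses from instrument error and poor effort. Each volume then enters a group mean in raw litres, and here the information about age is left behind.

The sawmill men are 27 years older. FEV1 and FVC normally decline by roughly 20–30 mL a year over that span, predicting a gap of about 0.5–0.8 litres without any dust. That covers the whole supposed difference. Equal smoking prevalence does not help much, since older smokers will probably have accumulated many more pack-years.

The result would therefore show lower volumes in the sawmill group, most likely because of age, while neither demonstrating nor excluding harm from dust. Controls should be recruited at comparable ages, with analysis adjusted for age, height and pack-years. Reference-equation z-scores would help with the existing groups, but regression cannot reliably repair a comparison with little age overlap. Relating lung function to cumulative dust exposure among similarly aged sawmill workers would add more direct evidence.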